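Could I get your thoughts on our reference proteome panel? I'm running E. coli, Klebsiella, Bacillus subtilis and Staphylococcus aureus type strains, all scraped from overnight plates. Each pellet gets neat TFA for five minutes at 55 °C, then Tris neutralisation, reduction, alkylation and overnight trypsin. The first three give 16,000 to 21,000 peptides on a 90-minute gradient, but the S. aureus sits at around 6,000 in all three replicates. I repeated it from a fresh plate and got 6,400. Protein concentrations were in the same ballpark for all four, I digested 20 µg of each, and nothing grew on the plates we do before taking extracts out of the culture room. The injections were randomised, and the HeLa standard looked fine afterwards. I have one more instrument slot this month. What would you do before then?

I would prepare the S. aureus again with bead beating. Brief neat TFA treatment can give far fewer peptides from this species even when it works well for the others, possibly because the thick, heavily cross-linked wall stays partly intact. Sterile plates only demonstrate killing, and similar protein concentrations do not demonstrate equally complete extraction. The reproducible deficit, randomised injections and good HeLa run argue against the instrument.

Take a quick look at the data you have. If protein A, adhesins and secreted proteins dominate while ribosomal and metabolic proteins are weak, you are mainly sampling the cell exterior. If missed cleavages are higher than in the other species, check that the neutralised extract is at pH 8 to 8.5 and diluted about fivefold before adding trypsin. If good spectra are going unassigned, check the FASTA against your strain.

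Next, wash a fresh harvest twice in PBS to remove secreted material and split it three ways. Keep your current method as the control, making sure the pellet disperses fully. Avoid hotter TFA, which hydrolyses proteins. Bead beat the second portion in a little cold buffer with 0.1 mm zirconia beads for five 45-second cycles. Treat the third with lysostaphin at about 100 µg/mL for 30 minutes at 37 °C. Finish both with 4% SDS at 95 °C for ten minutes and SP3 cleanup. Do the disruption inside containment, and repeat your sterility check for each new method, especially if you extend it to B. subtilis, whose spores can survive bead beating.

Compare protein yield per amount of cells and run a gel on cleaned extracts. These can catch a failed preparation, but only peptide identifications will show which method gives better coverage. Measure peptides after desalting too, so that loading is equal.

For the slot, run the bead-beaten preparation in triplicate even if its yield is no higher, with one TFA control and one lysostaphin sample as a fallback, bearing in mind that lysostaphin adds its own peptides. Compare peptide counts with match between runs off, since it can hide losses. If the panel needs quantitative comparison across species, prepare the other three the same way. S. aureus has the smallest proteome of the four, but with good lysis its peptide count should come close to theirs.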